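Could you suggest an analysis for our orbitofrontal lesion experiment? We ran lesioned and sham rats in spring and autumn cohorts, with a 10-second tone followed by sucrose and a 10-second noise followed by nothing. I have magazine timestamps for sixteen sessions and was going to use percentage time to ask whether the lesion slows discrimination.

Report entries, time and latency, and add a principal component score fitted separately to each rat. Time alone misses learners that check repeatedly or arrive early, and the best measure can shift with training, cohort and possibly lesions.

Reverse latency as 10 seconds minus latency, scoring empty trials zero. Z-score each rat's three trial measures with cues and sessions pooled, extract its first component, and make approach positive. Test lesion × cue and lesion × cue × session on session means. Lesion evidence is thin, so verify that scores track each rat's clearest measure.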